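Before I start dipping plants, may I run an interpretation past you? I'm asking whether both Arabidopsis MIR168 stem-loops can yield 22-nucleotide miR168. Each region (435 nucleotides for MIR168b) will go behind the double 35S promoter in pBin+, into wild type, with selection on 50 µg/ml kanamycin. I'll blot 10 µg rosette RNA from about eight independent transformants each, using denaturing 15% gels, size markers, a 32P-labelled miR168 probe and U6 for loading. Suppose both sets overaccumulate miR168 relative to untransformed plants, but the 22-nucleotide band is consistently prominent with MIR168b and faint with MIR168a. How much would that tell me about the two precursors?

The obvious reading is that the MIR168b stem-loop yields 22-nucleotide miR168 more readily than MIR168a does. Could the construct be creating that difference? The promoter, vector and host are shared, so any general effect of them should appear in both sets. An insertion-site effect wouldn't repeat across eight independent lines. Expression level could change band intensity, but both sets overaccumulate miR168, and you can compare the 22-to-21 ratio within each lane. As for the cloned fragment, 435 nucleotides comfortably holds the hairpin and its flanks, and Dicer-like 1 sets product length from the local duplex structure, so distant vector sequence has little opportunity to move a cut by one nucleotide.

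So the obvious reading holds. You could conclude that MIR168b yields the 22-nucleotide form efficiently, while MIR168a yields mainly the 21-nucleotide form. Your untransformed lane will show whether the faint band in MIR168a lines exceeds the endogenous background, which is what you need to credit that precursor with some too. I'd go ahead and dip.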